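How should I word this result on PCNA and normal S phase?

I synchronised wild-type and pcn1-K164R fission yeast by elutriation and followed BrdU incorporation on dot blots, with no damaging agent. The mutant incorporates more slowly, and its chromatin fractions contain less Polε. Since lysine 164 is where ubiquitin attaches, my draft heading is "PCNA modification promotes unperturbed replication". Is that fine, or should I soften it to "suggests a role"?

Use neither. Write that the allele impairs replication and is probably hypomorphic, meaning partly defective. Cells lacking the ubiquitin ligase Rad18 (Rhp18) have nearly normal bulk progression, and deleting Rad18 or the SUMO ligase Pli1 does not detectably reduce bound Polε. Both your defects probably come mostly from the substitution impairing PCNA itself.

Labs have had mixed results, so check in your background. Run wild type, rad18Δ, K164R, rad18Δ K164R and pli1Δ together, scoring S-phase entry separately from progression. Credit ubiquitylation only when rad18Δ and K164R share a phenotype and the double mutant is no worse. Single deletions still leave redundant modifications possible.

Then work mainly in rad18Δ, whose defect dot blots can miss. Calculate progress, G, as BrdU signal over final signal. Sequence BrdU immunoprecipitates and divide depth-normalised counts by unreplicated input in 300 bp bins. Multiply by G, divide by each bin's fully replicated value, and fit cumulative normal curves against G. Compare strains at 0.25, 0.5 and 0.75. Expect late regions to lag, and corroborate by looking for less loaded PCNA and more single-stranded gaps.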